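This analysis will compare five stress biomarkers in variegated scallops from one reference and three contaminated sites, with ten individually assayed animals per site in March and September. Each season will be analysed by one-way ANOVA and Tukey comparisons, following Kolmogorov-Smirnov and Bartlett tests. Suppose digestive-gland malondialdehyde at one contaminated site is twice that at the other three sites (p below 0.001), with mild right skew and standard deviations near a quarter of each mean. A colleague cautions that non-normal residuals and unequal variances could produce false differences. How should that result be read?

The obvious reading is that scallops at this site have about twice the malondialdehyde of those elsewhere. Skew and unequal variances could undermine that if the result were marginal, the groups very unequal in size, or the mean driven by one or two extreme animals. Here the groups are balanced and the skew is mild. The high site has twice the standard deviation, and so four times the variance, which Bartlett's test may flag and which makes Tukey's p-values for that site somewhat optimistic.

The difference is far too large for that to matter. Setting the lower means to 1 and the higher to 2, the unpooled standard error of a difference is roughly 0.18, so the gap is between five and six standard errors without assuming equal variances. A log transformation or Welch's test would give the same conclusion.

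The result therefore stands. We will report a roughly twofold elevation, with its confidence interval, indicating greater digestive-gland lipid peroxidation at that site in that season.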